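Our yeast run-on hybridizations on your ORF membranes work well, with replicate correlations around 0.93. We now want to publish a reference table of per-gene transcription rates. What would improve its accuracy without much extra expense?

At 0.93, you will gain more from removing systematic bias than from adding replicates, and most of that is reanalysis.

1. Divide by a genomic DNA hybridization from each membrane, if you don't already, and correct for uridine fraction. Probe differences cancel in fold changes but distort comparisons between genes.

2. Check for length bias, since run-on labeling can favor short genes even after that division. Use published coding-region Pol II ChIP from matching conditions, which lacks that labeling step. Convert both log2 datasets to z-scores and fit lowess curves against ORF length, separately for each probe design. If the curves differ, subtract the run-on curve minus the ChIP curve from each run-on z-score, then restore the original scale. This assumes ChIP's slight trend is real. Removing only the step between probe designs leaves the bias within each.

3. Flag weak or saturated spots, close paralogs and overlapping transcription, since double-stranded probes also detect antisense RNA. Report undetected genes as below detection. Combining short and long exposures cheaply extends your range.

4. Set the absolute scale from many well-measured genes, using copies per cell × ln 2 × (1/half-life + 1/doubling time). Choose metabolic labeling half-lives at your growth temperature, because heat shutoffs perturb decay.

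5. If you can afford one experiment, check about a dozen genes spanning length and rate by Pol II ChIP-qPCR at both ends.

Publish raw and corrected values with errors, quality flags, strain, medium and doubling time, and state that the rates assume uniform elongation speed. Readers can then recalibrate the table as better estimates appear.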